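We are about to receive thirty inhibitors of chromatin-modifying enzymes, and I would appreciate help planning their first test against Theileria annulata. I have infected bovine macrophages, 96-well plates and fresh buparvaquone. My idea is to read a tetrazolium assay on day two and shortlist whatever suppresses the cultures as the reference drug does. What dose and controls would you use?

Use 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone, but change what you measure. An active compound need not suppress the culture. MC2646 strips out about as much of the parasite load as buparvaquone, yet the macrophages keep their usual growth rate for days. Your shortlist would omit it.

Plan on microscopy for the whole set, with no tetrazolium filter beforehand. Stain with DAPI and with anti-H3K18me1, which marks parasite nuclei. From 30 fields per condition, obtain the number of macrophages and the number of parasite nuclei per macrophage. The latter defines a hit, though it leaves open whether the parasites still present are viable.

Look at buparvaquone first, and redo the experiment if it has not lowered the load. Once it has, any inhibitor that matches vehicle can be reported as giving no reduction at this exposure. Inhibitors that reduce both parasites and macrophages need a toxicity test in uninfected cells. Those that reduce parasites by both stains while macrophage numbers hold should go straight onto your shortlist.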